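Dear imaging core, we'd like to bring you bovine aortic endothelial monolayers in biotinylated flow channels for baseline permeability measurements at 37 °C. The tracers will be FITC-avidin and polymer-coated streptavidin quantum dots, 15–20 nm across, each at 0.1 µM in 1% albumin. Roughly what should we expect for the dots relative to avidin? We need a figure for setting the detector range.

Thank you for the details. You're asking us to extrapolate from a protein to a particle with a quite different surface. Diameter is a good predictor while two substances negotiate the same gaps, but if one can enter by a broader front, it may arrive faster despite its bulk.

Avidin is restricted mainly to junctions. In rat microvascular cultures, dots like yours appear to cross the cell bodies, perhaps helped by their amphiphilic coat, and reach an apparent permeability around four times avidin's. If your cells behave similarly, settings chosen for a barely permeant probe could saturate the detector and cost you the slope.

We can't rank the two by size unless they share a route, and we can't promise that the rat figure transfers to aortic cells. Please allow for dot permeability several times that of avidin, and bring two spare channels, one without biotin. In the biotinylated one, we'll flush and image every two minutes for twenty minutes to set the range, then overlay the signal on cell outlines and nuclei. Diffuse deposits sparing the nuclei would suggest a path through cells. Dots held in cytoplasm could look the same, so we'll label the value apparent unless the signal largely disappears in the biotin-free channel.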